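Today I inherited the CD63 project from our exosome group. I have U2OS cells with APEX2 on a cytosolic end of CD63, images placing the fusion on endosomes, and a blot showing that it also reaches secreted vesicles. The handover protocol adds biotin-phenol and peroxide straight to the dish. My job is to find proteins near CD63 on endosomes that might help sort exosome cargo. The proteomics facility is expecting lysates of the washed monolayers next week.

Does anything need isolating before I label? It would if I were after released vesicles. Those can show no biotinylation when treated in conditioned medium, perhaps through dilution, so they need concentrating and labelling as an intact pellet. But my sample is the monolayer, and the endosomes are inside its cells, where labelling on the dish works. I'll keep the protocol.

I'll give the cells 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute. Then I'll aspirate, quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and lyse in RIPA with the same quenchers.

I need a dish without peroxide to show background, plus cells with free cytosolic APEX2 to help distinguish endosomal neighbours from abundant bystanders. Once a streptavidin blot confirms a peroxide-dependent smear, the lysates can go for bead capture and mass spectrometry. I'll report the hits as candidate neighbours of cellular CD63, whose role in sorting still needs testing.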